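A metabolic engineer would naturally assume that if anchoring one enzyme on yeast fat droplets raises output, anchoring its partners will raise it further. Yet the combination can yield less than the best enzyme alone, probably because droplet surface is limited. Individually promising additions can crowd each other out of a shared space.

Consider a worked case.

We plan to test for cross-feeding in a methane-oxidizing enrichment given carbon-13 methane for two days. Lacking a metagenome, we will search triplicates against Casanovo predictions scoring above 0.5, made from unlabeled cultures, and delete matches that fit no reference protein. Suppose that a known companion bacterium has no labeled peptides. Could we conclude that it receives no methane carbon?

Here too, many entrants seek limited places, so a genuine one can be excluded. The place is a spectrum's best match, and the crowd consists of erroneous same-mass sequences that can outscore the real peptide. The companion's label could be assigned to these variants and deleted with them, making a cross-feeder look inactive.

The conclusion is therefore unsafe. Cleaning the results never returns a spectrum to its true peptide, so competitors must leave before the search. Rebuild the database from predictions above 0.99, search again, and inspect which spectra change assignment. Require three replicated peptides to call a taxon, and report continued absence only as nondetection.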